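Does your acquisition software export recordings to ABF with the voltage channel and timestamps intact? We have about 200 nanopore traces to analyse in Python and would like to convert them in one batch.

I can't confirm that without knowing the program and version, as I'm not connected to its vendor. Your best bet may be to skip conversion, since Python reads most acquisition formats directly.

1. Check the file extension. Use pyabf for ABF, Neo for many other electrophysiology formats, h5py for HDF5 or npTDMS for TDMS. Raw binary can be read with NumPy, given the data type, channel order and scaling.
2. If you need ABF, look for a batch export option and try one recording containing a known voltage step. Select both channels and disable downsampling.
3. Open it with pyabf.ABF and inspect channelCount, adcUnits and dataRate. After setSweep(0, channel=1), sweepY should show your step if voltage is the second channel. If voltage wasn't recorded, sweepC may hold the command waveform.
4. Compare duration, current amplitude and abfDateTime with the original. ABF stores a start time and sampling interval rather than a timestamp for each sample, so check that pauses survive and the start time hasn't become the export time.
5. Process all 200 into a new folder, keeping the originals and logging each file's sampling rate, duration and channel count.

If there is no batch export, loop over the native files and save current, voltage and timing to HDF5. Avoid pyabf's own writer here, as it is too basic to preserve all that.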